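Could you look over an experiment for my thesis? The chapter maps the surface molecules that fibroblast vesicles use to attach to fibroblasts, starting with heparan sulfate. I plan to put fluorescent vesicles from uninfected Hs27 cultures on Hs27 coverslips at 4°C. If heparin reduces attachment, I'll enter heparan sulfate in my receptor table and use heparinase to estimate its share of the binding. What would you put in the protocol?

Leave that table entry blank for now. Heparin partly blocks these vesicles, yet digesting heparan sulfate from either the Hs27 cells or the vesicles increases cold binding roughly 2- to 2.5-fold. Labs don't all get the same result, so establish the direction yourself.

Treat coverslips with heparinases I and III (1.2 and 0.6 milliunits/mL, respectively) for an hour at 37°C, alongside mock controls, and verify removal by immunostaining. Chill them, add 5 × 10^10 vesicles/mL for an hour at 4°C, wash and fix. Image paired repeats at a single gain that leaves the brightest condition unsaturated. Allow for a several-fold change either way, since a control set near the ceiling would conceal much of an increase.

Why would binding rise? Heparan sulfate may repel negatively charged surfaces or cover better sites, or the treatment itself may make surfaces stickier. This comparison won't distinguish those possibilities, and the protocol is the same whichever holds. Fill in your table from what digestion does.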